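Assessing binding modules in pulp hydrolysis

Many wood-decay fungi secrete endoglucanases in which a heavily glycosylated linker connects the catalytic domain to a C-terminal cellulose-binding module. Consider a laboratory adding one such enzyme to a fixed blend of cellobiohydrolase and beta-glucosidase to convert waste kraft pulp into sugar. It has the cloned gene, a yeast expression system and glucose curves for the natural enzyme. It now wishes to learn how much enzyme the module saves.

Prepare two truncations alongside the natural enzyme, one keeping the linker and one lacking it. Removing only the module seems the cleanest experiment, but the glycosylated chain left behind can make the enzyme less effective on fiber than its catalytic domain alone. The module then receives credit for avoiding a handicap that the experimenter introduced, and the error can be severalfold.

Express all three in one host. The longer truncation ends immediately before the module. For the shorter, identify the last helix of the catalytic fold from a related structure or prediction, and finish a few residues later, short of the Ser/Thr-rich stretch. A flush cut may weaken the fold. Measure melting temperatures, choose a hydrolysis temperature well under the lowest, and extend the shorter protein if it proves unstable.

Determine molar activities on a model substrate, such as carboxymethylcellulose, and on pulp. Success on the former does not rule out a penalty on the latter. Then add each protein to the fixed blend at molar doses spanning at least two orders of magnitude, sampling densely at the bottom. Do not equalize activity units.

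Interpolate the doses that give identical glucose release at a set time, calling them F for full-length, L for linker-retaining and C for catalytic domain alone. Repeat for several yields and attach uncertainties, which grow as curves flatten. The doses are related by

L/F = (C/F) × (L/C).

C/F is the net benefit of module and linker, while L/C is the effect of the abandoned linker. When L/C is near one, either truncation gives the same answer. When it is clearly larger, emphasize C/F and report both. Neither perfectly isolates the module, because freeing a linker's end may alter its behavior.

The evidence for this penalty is narrow and varies among laboratories. Measure L/C for your own enzyme at the intended pulp consistency, remembering that module benefits can diminish at high solids.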